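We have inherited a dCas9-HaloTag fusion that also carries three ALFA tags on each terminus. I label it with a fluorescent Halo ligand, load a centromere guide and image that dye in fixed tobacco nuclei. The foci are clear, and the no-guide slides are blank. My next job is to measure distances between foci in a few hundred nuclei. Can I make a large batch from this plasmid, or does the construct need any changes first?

Go ahead with that plasmid. The ALFA count would deserve attention if you were staining with an anti-ALFA minibody and secondary antibody, where going from three to six tags per terminus roughly doubles brightness.

Your fluorescence comes from the Halo ligand, though. One HaloTag binds one ligand, and further ALFA copies would add no dye. Purify and label as before, remove free ligand, and confirm that the new batch still gives clear foci and a blank no-guide slide. Then measure centre-to-centre distances in calibrated image stacks.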